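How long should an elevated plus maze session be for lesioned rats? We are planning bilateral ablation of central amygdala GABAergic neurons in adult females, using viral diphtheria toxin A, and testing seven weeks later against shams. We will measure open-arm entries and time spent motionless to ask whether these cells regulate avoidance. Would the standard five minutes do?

Five minutes is fine, but check for seizures before reading the scores as avoidance. In male mice this ablation causes epilepsy, in essentially all by two months, and kills over a third by four. The lesion is thought to disinhibit the posterior basolateral amygdala. Female rats may or may not respond alike, but if they do, a seizure or its aftermath could look just like reluctance to explore.

Film lesioned and sham rats through transfer to a new cage at your testing hour, and again near two months if you can. Score the clips blind on the modified Racine scale, watching for facial movements, nodding, forelimb clonus, rearing with clonus and falls. Look into any unexplained deaths. Bear in mind that a camera can miss mild or rare events.

If signs or puzzling immobility appear, begin with synchronized video and EEG on the maze itself, transfer included, in a subset of both groups. Match still periods to the trace, and analyze with and without seizures and recovery. Keep your five-minute session, and schedule the filming ahead of it.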